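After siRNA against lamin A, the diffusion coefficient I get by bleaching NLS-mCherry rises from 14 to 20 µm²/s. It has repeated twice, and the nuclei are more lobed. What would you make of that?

I'd suspect the change in nuclear shape before concluding that diffusion is faster. NLS-mCherry explores much of the nucleus during recovery, so lobes, thickness and distance to the edge all affect a fit that assumes a large, uniform pool. A bleach within a lobe can level off early at a lower plateau, which the fit may read as faster diffusion.

Start with your existing movies. Plot D against nuclear area and circularity, and compare control and knockdown nuclei of similar shape. If the gap disappears, geometry is the likely cause. Then refit using the real bleach timing, measured post-bleach profile and actual nuclear outline, and take z-stacks to compare height.

Also check the nuclear to cytoplasmic ratio, since lamin A depletion promotes envelope rupture, and exchange with the cytoplasm can distort recovery. Analyze leaky cells separately.

A real increase is plausible, because lamin A loss makes chromatin more mobile, although that need not speed up a small protein. NLS tags can also stick to nucleic acids, so you could be seeing less binding. Losing a slow pool of just a few percent can raise a one-component D with the fast D unchanged. Such pools are disputed for free fluorescent proteins, so add one only if it removes a reproducible mismatch in your residuals, then compare fast D and slow fraction separately. FCS away from the envelope, with untagged mCherry alongside, would best separate these possibilities. Without FCS, use a brief central bleach at two spot sizes.

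If the difference holds, confirm it with a second siRNA or a rescue, using about 20 nuclei per condition on three days. Until then, call it an increase in apparent D.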